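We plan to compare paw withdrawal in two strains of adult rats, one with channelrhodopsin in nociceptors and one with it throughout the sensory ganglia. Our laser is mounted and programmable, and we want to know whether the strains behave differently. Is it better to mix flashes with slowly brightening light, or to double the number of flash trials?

Repeating one stimulus shape improves your estimate for that shape alone. A sudden onset drives cells together, and may conceal interactions that a gradual onset allows.

In mice, nociceptor-targeted and pan-sensory lines look fairly similar under pulses, yet under ramps the first withdraws consistently and the second erratically. Inhibition by touch fibers is a possible, untested reason. In rats this is only a suspicion, but flashes alone could give you a misleading "no difference".

Check by testing both waveforms. Borrow a 15 s linear ramp as a starting point, piloting its maximum so that the faster strain responds in 1–2 s. Give every rat at least seven identical ramps, counterbalanced with flashes and two minutes or more apart. Then compare both median latency and SD/mean, calculated for each rat, since the strains may differ in consistency as well as speed.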